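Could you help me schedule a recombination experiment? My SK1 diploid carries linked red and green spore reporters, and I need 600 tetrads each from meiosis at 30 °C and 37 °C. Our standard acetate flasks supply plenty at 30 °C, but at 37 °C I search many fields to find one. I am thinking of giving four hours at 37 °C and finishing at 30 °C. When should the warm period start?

Nearly empty fields like these arise when SK1 is sporulated in liquid close to its upper temperature limit. That limit shifts with the procedure, and on agar you can expect most cells to sporulate at 37 °C. A pulse would heat only part of meiosis, so try continuous heat on plates first.

Grow three independent colonies overnight at 30 °C, each in 5 mL YPD. Pellet gently for two minutes, resuspend in 450 µL sterile water, and spread 150 µL per plate of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Give each colony a plate at both temperatures and leave them for ten days.

Scrape a quarter of each lawn into 1 mL water and score within three days, without digestion. Count at least 200 cells twice, tallying complete tetrads separately because heat can increase incomplete asci. Divide 600 by the tetrad fraction to estimate how many cells to examine. Confirm that each color segregates 2:2, since lost fluorescence can look like a crossover.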